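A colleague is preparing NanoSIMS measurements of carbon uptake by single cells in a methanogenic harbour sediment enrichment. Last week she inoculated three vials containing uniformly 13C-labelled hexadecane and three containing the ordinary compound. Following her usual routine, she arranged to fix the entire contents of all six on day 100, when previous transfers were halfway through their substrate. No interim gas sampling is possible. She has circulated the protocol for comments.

The fixation date needs changing. Small as kinetic isotope effects are, growth on fully labelled hexadecane can start many weeks late, so genuine degraders might look inactive in her images. She should fix labelled vials individually on days 105, 140 and 170, keeping the controls closer together on days 90, 100 and 115. Methane should be measured just before fixation, and vials compared at similar conversion regardless of age. Support for the delay is still slim, so the early labelled vial is worth keeping to check whether it occurs here.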